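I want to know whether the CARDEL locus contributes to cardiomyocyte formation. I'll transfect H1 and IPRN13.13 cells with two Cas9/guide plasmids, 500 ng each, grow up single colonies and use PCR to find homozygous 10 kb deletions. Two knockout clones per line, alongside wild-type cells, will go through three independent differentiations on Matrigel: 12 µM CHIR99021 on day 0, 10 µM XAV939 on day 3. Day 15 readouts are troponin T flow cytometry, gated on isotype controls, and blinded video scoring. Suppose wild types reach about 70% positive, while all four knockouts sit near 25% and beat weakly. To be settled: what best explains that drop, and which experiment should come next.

Let's put the sizes on the board. We go from 70% to 25% troponin-positive cells, nearly a threefold drop, in four clones and two backgrounds. Could editing and cloning alone do that? If roughly one clone in five acquired a chromosomal or pluripotency defect bad enough to spoil differentiation, four independent hits would occur about once in 600 tries. Even allowing for sibling clones, we would need similar damage in both lines. A shared off-target cut is possible, but it would have to disable a cardiac-relevant gene in every clone.

Next we look at timing. CHIR at 12 µM is a strong pulse, and its useful window depends on density. If knockouts grew with a 24-hour doubling time against 20 hours for wild types, four days would leave them at roughly 60% of the control density, enough to affect yield. But ordinary clonal variation should scatter the results, whereas ours all sit near 25% over three differentiations. Matching day 0 density takes care of most of this concern.

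What we cannot yet say is which part of the deletion matters. Ten kilobases can hold a transcript, a small reading frame and an enhancer of a few hundred bases. Losing any of them would still implicate the locus, so this limits only the mechanistic claim.

Our best explanation is therefore that the CARDEL locus contributes to efficient cardiomyocyte formation. Weak beating may simply reflect having fewer myocytes. Next we should rescue a knockout from each line with inducible CARDEL at a safe-harbour site, matching its normal level and timing, alongside uninduced cells and induced empty-vector controls, with routine karyotype and pluripotency checks. Recovery towards 70% would establish a product acting in trans and exclude clonal damage. If rescue fails, we measure neighbouring genes and insert an early polyadenylation signal to separate transcription from a DNA element.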